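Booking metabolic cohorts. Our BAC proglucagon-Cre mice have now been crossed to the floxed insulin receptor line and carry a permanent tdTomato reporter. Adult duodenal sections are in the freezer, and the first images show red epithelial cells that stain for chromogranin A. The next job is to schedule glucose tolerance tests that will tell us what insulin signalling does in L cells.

1. Before booking, stain adult sections for GLP-1, vimentin and α-smooth muscle actin. This driver also labels hormone-negative mesenchymal cells that appear after birth, and chromogranin A cannot identify them.
2. Score the lamina propria separately across many villi, because these spindle-shaped cells cluster in the cores.
3. If cores are labelled, test receptor expression and deletion in separated epithelium and stroma. Stromal deletion can apparently cause phenotypes, although evidence covers only a tumour suppressor.
4. If both compartments express the receptor, book a confirmatory cohort with an epithelium-restricted driver, which spares the stroma.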